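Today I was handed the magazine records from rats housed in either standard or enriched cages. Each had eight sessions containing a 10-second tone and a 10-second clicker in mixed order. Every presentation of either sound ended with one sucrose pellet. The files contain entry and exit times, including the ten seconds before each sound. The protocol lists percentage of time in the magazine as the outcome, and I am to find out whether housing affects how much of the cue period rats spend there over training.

With two cues and magazine records, my first thought is whether time will be enough. It can fall short when the aim is to measure discrimination between a rewarded and an unrewarded cue, because rats express that difference variously through staying, entering or arriving early. In that case I would report all three and add first principal component scores fitted to each rat's standardized trials.

Here, though, both sounds always earn the same pellet. There is no rewarded-versus-unrewarded difference for another measure to reveal. The question concerns the amount of time spent in the magazine, and standardizing within rats would remove the very differences in level that I need. I will follow the protocol.

1. I will check that entries and exits pair up, and look for stuck beams or missing sessions.
2. For each trial, I will total the seconds inside between sound onset and offset, trimming visits that cross either boundary. This keeps pellet collection out of the score.
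3. I will calculate 100 × seconds inside / 10, retaining trials without a visit as zeros.
4. I will score the preceding ten seconds the same way, to see whether the groups already differ between cues.
5. I will average by rat, sound and session. I also need the cage assignments, since cagemates are not independent replicates of housing. If cages were shared, I will analyze cage means.
6. I will run a mixed ANOVA with housing as the between-subjects factor and sound and session as repeated factors, checking residuals and correcting for nonsphericity where needed. The housing effect and housing × session interaction answer the question. Sound stays in because one stimulus may be more salient.
7. I will plot cue and baseline percentages across sessions, and report the housing difference in percentage points with its confidence interval.

My conclusion will be stated in terms of time spent in the magazine, as requested.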